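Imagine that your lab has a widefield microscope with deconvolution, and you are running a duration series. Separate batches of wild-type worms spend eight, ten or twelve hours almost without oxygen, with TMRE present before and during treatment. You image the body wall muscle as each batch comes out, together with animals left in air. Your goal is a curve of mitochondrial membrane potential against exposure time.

Remove the bright puncta before you measure potential, and plot their number as a second curve. Severe hypoxia makes mitochondrial proteins aggregate, even in wild-type worms, and TMRE stains those aggregates. If they accumulate while potential declines, a whole-cell average may give you a flat line or even a rising one. Maximum projections and brightness thresholds favor the puncta further.

Begin with unsaturated stacks that resolve spots inside mitochondria. Ten slices with a 63× objective is a reasonable starting point. Inspect every duration, because shorter exposures may have nothing to exclude.

Second, subtract a constant background obtained from matched unstained worms. Read intensities from single focused slices, and save projections for counting.

Third, outline the mitochondria permissively, preferably using a marker that does not depend on potential. The faint ones may be the very ones that have depolarized.

Fourth, find compact spots that outshine the adjoining mitochondrion. Adjust size, roundness and local contrast to agree with blinded manual scoring, then freeze those settings for the whole series.

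Fifth, and this is the step that matters most, grow each spot by about one optical resolution width and take it out of the mask.

Sixth, calculate the median of the leftover pixels for each worm, because a median tolerates a few missed spots. Normalize it to that day's normoxic animals.

Seventh, record puncta per field and the fraction of area excluded.

Now check your work, since the true size of this bias has not been measured. Overlays should show little removed from controls. Redraw the curve without exclusion and with other detection settings. Use an aggregate reporter strain to make sure you aren't discarding polarized fragments. Finally, confirm that FCCP collapses the retained signal, and note whether the puncta persist. We do not yet know what TMRE binds in them, or whether that staining requires potential.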